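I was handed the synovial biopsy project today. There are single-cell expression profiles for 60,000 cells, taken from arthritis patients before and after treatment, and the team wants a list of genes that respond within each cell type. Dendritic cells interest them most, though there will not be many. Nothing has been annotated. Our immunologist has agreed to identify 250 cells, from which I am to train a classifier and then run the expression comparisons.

The usual move is to send her a random 250, but that spends most of her effort on common types. If macrophages then get called dendritic cells, my gene list will partly describe macrophages.

Could I send fairly uncertain cells, near the 75th percentile, and spare her the doublets? No, because on filtered data that tends to lose even to random sampling. I should clear out doublets first and then ask about the most uncertain cells, letting her veto odd ones.

I'll seed with 20 cells, taking the strongest remaining mean marker scorer for each type in rotation. A random forest on 20 principal components will give me probabilities, and I'll rank unlabeled cells by entropy, −Σ p log₂ p. She gets the highest ten, I retrain, and we do that 23 times.

I must watch that dendritic cells actually get labeled, since the forest can be confidently wrong about a type it has never seen. I'm also assuming reliable calls and little residual contamination. Only then will I sum counts by biopsy and type for the paired comparison.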